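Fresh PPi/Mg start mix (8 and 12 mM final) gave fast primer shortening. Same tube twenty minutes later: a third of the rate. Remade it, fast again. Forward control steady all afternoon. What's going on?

Magnesium pyrophosphate is almost certainly precipitating in your start mix. Only roughly 5 mM PPi stays dissolved with magnesium, so your reaction is supersaturated, and the concentrate more so. It works while fresh because precipitation takes around 30 seconds, then solid forms and removes both reactants. The steady forward control argues against the enzyme dying.

To confirm it, spin an aged tube for five minutes at top speed and look for a white pellet, since the haze is easy to miss. The distant alternative is pyrophosphatase contamination, which would give no early pellet but rising phosphate in a malachite green assay. That would call for fresh stocks and buffer.

For the next run:

1. Keep PPi in its own magnesium-free solution, adjusted to reaction pH.

2. Put magnesium with the enzyme and DNA, and start by adding PPi with rapid mixing. If your enzyme has exonuclease activity, put PPi with the complex instead and start with magnesium.

3. Watch a mock reaction at final concentrations by absorbance at 400 nm, since the delay varies with buffer and temperature, and sample only within the clear period. You can keep 8 mM PPi if several half-lives fit inside it. Stalled late points suggest precipitation.

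4. If that period is too short, try 1 to 2 mM PPi with 5 mM magnesium and check again.

Repeat any measurements made with the combined mix, even fresh, because those rates may be underestimates, especially at high PPi.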